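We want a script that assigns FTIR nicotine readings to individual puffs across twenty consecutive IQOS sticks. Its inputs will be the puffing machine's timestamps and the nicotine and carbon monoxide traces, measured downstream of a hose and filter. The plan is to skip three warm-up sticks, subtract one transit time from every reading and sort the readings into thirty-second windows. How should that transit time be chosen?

A puff drawn at time t produces a carbon monoxide peak at t + d, where d is the transport time. Nicotine peaks at t + d + L(n), where n is the stick number. For IQOS, L begins near zero and increases with n, presumably because nicotine deposits along the path and re-evaporates.

Subtracting a constant therefore leaves a growing error, which can push nicotine into the next puff's window. Calibrating with reference cigarettes would miss this, since their lag does not grow. It also follows that the three warm-up sticks are those for which subtracting d works best.

The script should accordingly estimate d from carbon monoxide and calculate L for each stick as the median gap between corresponding nicotine and carbon monoxide peaks. It should also integrate concentration times flow through each stick's tail, since a shorter peak may still enclose the same area.

Plot lag and yield for all twenty, starting clean, and add one stick after cleaning and changing the filter to test recovery. Small L establishes only good timing, so compare yields with direct pad collection. If the plots drift, assign puffs for sticks one to four only, and try collecting the twenty as five runs, each with a clean hose and new filter.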